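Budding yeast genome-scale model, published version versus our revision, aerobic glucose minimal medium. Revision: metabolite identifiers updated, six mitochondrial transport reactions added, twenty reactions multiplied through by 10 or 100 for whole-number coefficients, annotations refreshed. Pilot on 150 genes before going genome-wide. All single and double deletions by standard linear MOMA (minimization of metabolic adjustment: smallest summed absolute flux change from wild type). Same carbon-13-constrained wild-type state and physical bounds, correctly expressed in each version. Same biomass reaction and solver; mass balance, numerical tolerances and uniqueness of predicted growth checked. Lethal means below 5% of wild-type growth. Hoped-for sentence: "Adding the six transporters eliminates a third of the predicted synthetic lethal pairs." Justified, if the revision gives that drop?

Your sentence needs the transporters to be the only change capable of altering the predictions. Identifiers and annotations do not enter the optimisation. The biomass reaction, solver, physical bounds and wild-type state are matched, and your checks cover numerical artefacts and alternative growth optima.

That leaves the twenty rescaled reactions. Multiplying a reaction through preserves its chemistry and, with converted bounds, the physically feasible flux states, so ordinary flux balance analysis would give the same growth. But linear MOMA chooses among those states by summing numerical flux changes. If you multiply a reaction's coefficients by 100, the same physical conversion is represented by a flux one hundredth as large. A rerouting that used to cost 5 units in that reaction now costs 0.05.

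Your revision therefore makes changes in those twenty reactions ten or a hundred times cheaper. Mutants may settle on different flux states, and their growth may cross the 5% threshold without any help from a transporter. Correctly converting the reference fluxes and bounds does not restore the weights, and uniqueness only shows that each version has one growth answer to its own objective. Twenty reactions is a small number, but one shared rerouting can affect many gene pairs, just as you hope six transporters will. The transporters could well explain the drop, but this comparison cannot tell you how much of it is theirs.

So the sentence would not yet be justified. Rerun the pilot with each rescaled reaction's absolute flux change weighted by its factor of 10 or 100, which restores the published objective. Confirm that this version reproduces the published model's calls with the six transporters closed. If opening them then removes a third of the synthetic lethal pairs, you can make your claim for the 150 genes tested.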